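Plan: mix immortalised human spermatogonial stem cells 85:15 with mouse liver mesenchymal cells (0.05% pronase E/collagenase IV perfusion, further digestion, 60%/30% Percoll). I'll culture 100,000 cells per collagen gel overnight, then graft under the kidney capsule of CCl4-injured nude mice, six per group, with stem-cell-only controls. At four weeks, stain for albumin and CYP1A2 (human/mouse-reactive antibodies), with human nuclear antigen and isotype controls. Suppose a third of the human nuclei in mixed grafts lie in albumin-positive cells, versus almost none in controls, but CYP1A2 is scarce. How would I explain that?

The best explanation is that the liver mesenchymal cells have pushed some of the human cells towards an immature, hepatocyte-like state. Albumin appears early in hepatic differentiation, whereas CYP1A2 appears very late, mostly after birth in humans. Albumin with little CYP1A2 is therefore a coherent result after four weeks at a site without portal blood or normal liver architecture.

Since the antibodies recognise both species, could the positive cells just be hepatocytes carried over in the mouse preparation? The numbers and the scoring argue against it. Each gel starts with about 85,000 human and 15,000 mouse cells. Pronase preferentially destroys hepatocytes, and the gradient further enriches non-parenchymal cells, so even a few per cent contamination would mean only a few hundred hepatocytes. More decisively, the count is of albumin-positive cells with human nuclei, and mouse cells lack human nuclear antigen. An occasional overlapping cell could be misassigned, but that would not account for a third of the human nuclei. Fusion is ordinarily far too rare to do so either. Mouse carry-over does not explain this result.

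The stem-cell-only grafts share the collagen, graft site, circulating albumin and signals from the injured liver. Their near absence of staining indicates that these conditions are insufficient and that the added mesenchyme makes the difference. Secreted factors, matrix and direct contact are all plausible routes, and this design does not separate them.

I would calculate the albumin-positive fraction of human cells for each graft and compare groups with the mouse as the unit, giving six values per group. The result should be reported as mesenchyme-dependent, partial hepatocyte-like differentiation, with mature metabolic function not established.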